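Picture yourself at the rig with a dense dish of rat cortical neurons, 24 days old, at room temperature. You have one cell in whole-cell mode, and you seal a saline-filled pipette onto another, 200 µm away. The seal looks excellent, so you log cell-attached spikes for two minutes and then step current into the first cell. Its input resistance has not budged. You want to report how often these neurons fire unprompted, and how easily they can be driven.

Unfortunately, you started too soon. Your pipette squirted and pressed on a membrane, and that sets off a calcium wave, even with bath saline inside. Expect roughly a third of the neighbors to join in, though this varies widely. For a few minutes, their thresholds sit a couple of millivolts low and they give perhaps a quarter more evoked spikes. Input resistance stays put throughout, so it cannot reassure you.

Next time, let the first cell recover and take its baseline before lowering the second pipette. Approach with minimal pressure and watch that cell's voltage. At 200 µm, a slow depolarization arriving about four seconds later marks a likely responder.

Now comes the step that matters most. Seal, and wait ten minutes, or five at the very least. If you miss and approach again, start over. Only then log spontaneous spikes, followed by your current steps.

The evidence is limited to cultures like yours, and waiting is a precaution for the sealed cell itself. So check it: repeat pilot steps at two, five and ten minutes, compare responders with their own baselines, and see when the minute-by-minute spike rate levels off.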